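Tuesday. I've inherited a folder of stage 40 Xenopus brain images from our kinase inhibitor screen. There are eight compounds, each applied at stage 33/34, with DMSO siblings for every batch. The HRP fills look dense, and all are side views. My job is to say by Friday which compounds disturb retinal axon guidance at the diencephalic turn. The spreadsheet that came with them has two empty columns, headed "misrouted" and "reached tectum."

What would I enter if lots of axons simply quit at the turn and the rest finished the trip? I'd put "no" and "yes," exactly as for a control. Adding angle wouldn't rescue that, but the bundle would be thinner afterward.

So I'll rank compounds on widest width after the turn divided by width at the turn. I'll set landmarks and edges from controls, scramble the filenames and measure every good fill, innervated or not. Where ratios fall below the DMSO siblings', I'll check for real narrowing and endings at the turn.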